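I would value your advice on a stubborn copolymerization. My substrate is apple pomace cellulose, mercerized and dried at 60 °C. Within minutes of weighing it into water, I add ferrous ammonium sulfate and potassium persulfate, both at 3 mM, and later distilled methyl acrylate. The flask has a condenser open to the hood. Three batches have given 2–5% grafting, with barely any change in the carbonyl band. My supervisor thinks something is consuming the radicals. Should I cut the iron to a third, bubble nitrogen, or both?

Both changes assume a shortage of radicals, but your fiber may simply be inaccessible. Mercerized cellulose probably closes its pores as it dries, and without time to reswell it can graft almost negligibly. Test that first.

1. Weigh out four 0.5 g portions. Stir two slowly for 24 hours at room temperature, each in 100 mL of water. Wet the others just before use.
2. Keeping that water, fit condensers and warm to 40 °C in the hood. Add your equimolar initiators and stir for 10–15 minutes.
3. Add monomer slowly to 0.24 mol/L, then maintain 55–65 °C for two hours.
4. Wash with water, Soxhlet-extract with acetone for 72 hours, dry, and express the gain as a percentage of starting mass.

If swelling is the obstacle, expect an improvement of tenfold or more. The best duration is not established, so lengthen the soak until the gain plateaus. Should yields remain poor, examine temperature, persulfate dose and reaction time before nitrogen. Air is generally tolerated in this setup, and cutting iron can lower grafting.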